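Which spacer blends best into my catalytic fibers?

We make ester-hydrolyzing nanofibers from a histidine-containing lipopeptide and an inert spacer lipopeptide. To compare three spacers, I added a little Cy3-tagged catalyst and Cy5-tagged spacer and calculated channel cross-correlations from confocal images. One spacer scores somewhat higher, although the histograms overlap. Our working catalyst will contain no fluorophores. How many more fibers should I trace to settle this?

Spend that microscope time on Cy5-tagged catalyst with Cy3-tagged spacers. Extra fibers only sharpen an estimate that may include label bias. In peptide amphiphile assemblies, trading the dyes can move the mean and reshape the histogram, even with a few percent label far from the sheet-forming segment. Your lipopeptides might be less sensitive, but you have to check.

Put the two histograms for each spacer side by side. If the winner changes, or the trade moves scores roughly as much as changing spacer does, confocal data cannot settle this. Averaging the two versions need not help.

Either way, compare fully assembled, fluorophore-free fibers. Record circular dichroism near 220 nm across blend ratios at one total concentration, then subtract the mole-fraction-weighted signals of the pure fibers. A remainder larger than replicate error suggests blending, although its absence is uninformative if the pure signals resemble each other.

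Next, dilute pure and 1:1 samples 100-fold into heavy water, make sure the fibers hold together, and monitor each lipopeptide's deuteration by mass spectrometry. Favor the spacer whose kinetics converge with the catalyst's, provided the dichroism agrees.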